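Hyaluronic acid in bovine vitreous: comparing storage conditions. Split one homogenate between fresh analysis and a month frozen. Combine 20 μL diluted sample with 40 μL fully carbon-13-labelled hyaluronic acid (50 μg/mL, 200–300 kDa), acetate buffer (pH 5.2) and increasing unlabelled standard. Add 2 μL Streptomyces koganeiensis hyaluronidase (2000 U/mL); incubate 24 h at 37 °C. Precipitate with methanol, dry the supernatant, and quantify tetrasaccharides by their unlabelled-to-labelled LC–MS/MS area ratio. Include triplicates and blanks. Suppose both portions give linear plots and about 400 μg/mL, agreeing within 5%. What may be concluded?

If this comparison turned out wrong despite clean blanks and linear plots, I would first look at the digestion. The runs are a month apart, and weaker enzyme or an inhibitor in the sample could change the tetrasaccharide yield. However, your labelled standard is a polymer added before the enzyme, so it is digested in the same tube as the analyte. Halving the yield halves both signals and leaves the ratio unchanged. Precipitation losses and ion suppression cancel in the same way, and standard addition calibrates each portion in its own matrix.

What those controls could miss is native hyaluronic acid being digested less completely than the added standards, because it is longer or entangled with collagen. That would require an appreciable fraction to remain inaccessible after homogenisation, dilution and 24 hours with 4 U of enzyme acting on only micrograms of substrate. An enzyme that cuts within chains soon removes the initial size difference, so I think this is unlikely. To conceal a storage loss, digestion would also have to improve after freezing by almost exactly the amount lost.

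The other possibility is that freezing shortens the chains. Since you deliberately reduce everything to small fragments, long and moderately shortened chains give essentially the same signal. This limits what you can say about polymer quality, but it does not undermine the concentration measurement.

You can conclude that this homogenate contains about 400 μg/mL hyaluronic acid, with the dilution accounted for, and that a month of frozen storage under your conditions did not detectably change that content, with agreement within 5%. Freezing is therefore suitable for samples destined for this assay over that period. Preservation of molecular weight or viscosity would need a separate measurement.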